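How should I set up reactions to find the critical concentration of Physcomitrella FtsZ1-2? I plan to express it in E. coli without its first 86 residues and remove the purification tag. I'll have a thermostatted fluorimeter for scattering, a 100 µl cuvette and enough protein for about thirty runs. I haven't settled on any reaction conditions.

With conditions still open, the natural move is to copy them from a well-studied homologue or from the compartment where the protein lives. Neither tells you reliably what keeps the isolated protein in solution. That matters especially for a threshold measurement, which assumes that everything you add is available to assemble.

Here the obvious models are Arabidopsis FtsZ and the chloroplast stroma, and both would mislead you. Aggregation would remove usable subunits, pushing the apparent threshold up, while adding background scattering that could obscure it altogether.

It is simply an observed fact, so far unexplained, that this isoform and its partner FtsZ2-1 aggregate at neutral pH and when KCl is raised. Purify in alkaline glycine buffer, starting at pH 9.5. Run the reactions at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, using KOH to keep out inhibitory sodium.

Begin with 7.5 µM protein, add 5 mM GTP, and follow 350 nm scattering well past the lag. Then work downwards, subtracting a GTP-free control at each concentration. In this buffer, expect assembly above roughly 2 µM.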